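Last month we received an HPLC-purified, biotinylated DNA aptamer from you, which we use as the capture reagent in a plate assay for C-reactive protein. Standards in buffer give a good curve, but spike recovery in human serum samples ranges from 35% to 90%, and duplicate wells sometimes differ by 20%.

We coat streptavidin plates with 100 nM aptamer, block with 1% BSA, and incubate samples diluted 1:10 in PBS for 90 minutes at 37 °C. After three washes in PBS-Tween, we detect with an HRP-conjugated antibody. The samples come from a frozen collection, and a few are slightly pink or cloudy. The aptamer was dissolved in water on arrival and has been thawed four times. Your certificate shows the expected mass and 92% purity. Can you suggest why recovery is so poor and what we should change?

The likeliest cause is serum interference, compounded by nuclease activity. Your good buffer curve suggests the aptamer is sound, and four thaws should be harmless. We suggest these changes:

1. Dilute samples at least 1:100, and prepare standards in equally diluted CRP-depleted serum. Measure unspiked samples too, since endogenous CRP can saturate the assay.

2. Fold the aptamer and dilute samples in its selection buffer, including any calcium, avoiding phosphate if it precipitates.

3. Incubate for 45 minutes at room temperature with 0.1 mg/mL salmon sperm DNA to limit degradation and nonspecific binding.

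4. Mix thawed samples and spin at 10,000 × g for 10 minutes to improve duplicates. Flag pink, hemolyzed samples.

If recovery stays low, preincubate coated wells with CRP-depleted serum, wash, and run buffer standards. Reduced signal suggests degradation, which a 3′ inverted dT should lessen. Nuclease activity varies between sera, so before ruling it out, incubate free aptamer in your best and worst samples and compare them on a denaturing gel.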